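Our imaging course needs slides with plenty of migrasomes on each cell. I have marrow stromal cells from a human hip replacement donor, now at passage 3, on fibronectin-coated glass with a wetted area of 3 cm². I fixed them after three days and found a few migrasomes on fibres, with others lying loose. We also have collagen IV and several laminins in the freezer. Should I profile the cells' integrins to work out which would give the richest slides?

**Accepted answer:** You can skip the profiling. Matching a matrix to integrins may help cells attach and travel, but your cells need not travel to make migrasomes. An edge retreating from a stationary cell also leaves fibres on which they grow. Your best first choice is poly-L-lysine, which can outyield all the proteins you mention, probably because it holds those fibres down better.

Cover your 3 cm² with 0.5 mL at 30 µg/mL to supply 5 µg/cm². Leave generous gaps between cells. Also bring paraformaldehyde fixation forward to roughly 24 hours, because on fibronectin attached counts tend to decline by day three. Label with fluorescent wheat germ agglutinin, verify some structures with TSPAN4, and have students look on every side of the cell.

This preference has not been widely confirmed. Before making the whole batch, compare both coatings at equal doses on three separate occasions, taking the median of more than 50 cells each time. Keep some fibronectin slides if you also want to demonstrate migration trails.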